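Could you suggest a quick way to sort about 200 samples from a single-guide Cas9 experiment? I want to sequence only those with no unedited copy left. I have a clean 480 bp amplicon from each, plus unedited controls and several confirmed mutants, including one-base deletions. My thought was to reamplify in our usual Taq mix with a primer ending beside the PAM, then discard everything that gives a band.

Calibrate both annealing temperature and magnesium on your confirmed mutants before discarding anything. With the usual 1.5 mM MgCl₂, small indels can yield bands and pass as unedited. Hotter annealing in your existing mix may solve this at 16–30 cycles, though experience varies between laboratories, so let your controls decide. Alongside that gradient, try 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂ in magnesium-free buffer, keeping dNTPs constant. Work just above where wild type fails, often 0.8–1.0 mM. There, mutants can remain blank after 40–45 cycles while about 1% wild type still shows.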